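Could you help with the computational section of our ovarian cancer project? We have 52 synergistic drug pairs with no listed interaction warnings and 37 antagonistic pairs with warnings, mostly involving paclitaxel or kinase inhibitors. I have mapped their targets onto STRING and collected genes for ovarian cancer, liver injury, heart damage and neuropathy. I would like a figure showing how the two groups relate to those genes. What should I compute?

I suggest two panels, because distance alone is likely to mislead your readers.

In the first, plot shortest-path separation. Expect your synergistic pairs to be closer to the cancer genes and also to toxicity genes, which is no evidence that they are riskier. They might simply have more targets, or more central ones. That explanation is untested, so include unrelated gene sets and random targets matched for number and degree. Matching may not reverse the pattern.

Base your conclusions on the second panel. Using edges scoring above 400, seed a random walk equally from each pair's pooled targets, with restart probability 0.5. After convergence, remove the seeds and cut the ranked probabilities at the elbow. Run positive-tailed, preranked enrichment on the upper portion, using sets of 5–500 genes, and compare normalized scores by rank-sum tests in both directions.

Ovarian cancer enrichment should be higher in synergistic pairs, and liver injury enrichment in flagged pairs. Heart damage and neuropathy may stay reversed. State in the legend that your grouping confounds synergy with safety.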